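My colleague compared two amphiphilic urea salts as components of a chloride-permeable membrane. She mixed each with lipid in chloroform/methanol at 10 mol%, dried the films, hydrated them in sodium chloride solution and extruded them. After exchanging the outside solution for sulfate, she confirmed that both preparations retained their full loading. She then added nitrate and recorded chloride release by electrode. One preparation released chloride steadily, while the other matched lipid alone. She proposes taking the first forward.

Take the first salt forward, as she proposes. A flat trace deserves a retest from DMSO when a self-associating amphiphile was added from an aqueous stock, because that delivery can hide activity. Evidence for the effect is mixed, so anyone dosing that way should compare solvents in their own assay. Her salts were dried down with the lipid and retained in the vesicles, so delivery from water never entered into it. The ordinary comparison with lipid alone holds at this loading. She should report the loading and incorporation procedure.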